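Six histidines on the end of a Bacillus resistance protein can leave its protection against tiamulin untouched, yet weaken protection against the related antibiotic retapamulin. That end contacts the ribosome, possibly explaining the damage, but why the drugs differ is unknown.

The same tag on ubiquitin, a small protein that enzymes attach to others, can suppress modification of one target while another is modified normally. Charge repulsion is an untested explanation. In each case the tag alters molecular encounters selectively, so harmlessness in one combination doesn't transfer to the next.

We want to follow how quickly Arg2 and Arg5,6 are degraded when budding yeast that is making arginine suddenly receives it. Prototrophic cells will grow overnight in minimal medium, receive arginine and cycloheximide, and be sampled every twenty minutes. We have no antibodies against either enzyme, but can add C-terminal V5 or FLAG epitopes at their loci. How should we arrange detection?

The economical design, with both epitopes in one strain, would modify an enzyme assembly twice. A structure with enough slack for one obstruction may have none for a second. Each single-tagged strain is then like the unaffected drug or target, a valid result for a different combination. Here the context that changes is a second tag, so it is the pair that needs testing. Otherwise we may get almost no overnight growth, or report turnover in starved cells as normal.

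C-terminal tags on Arg2 and Arg5,6 are tolerated separately but can together create an arginine requirement. This happens although the Arg5,6 precursor is split so that Arg2's partner should carry no tag. A wider assembly is probably disturbed, and known contacts cannot vouch for it.

Use one tag per strain and run the time courses side by side. Adopt a double only after spotting it beside untagged and single-tagged cells on minimal medium with and without 1 mM arginine, and confirming continued liquid growth after redilution. Repeat this for any protease mutant added later, since genotype can change which pair fails. Do not supplement the overnight culture, because that would trigger the arginine response before sampling begins.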